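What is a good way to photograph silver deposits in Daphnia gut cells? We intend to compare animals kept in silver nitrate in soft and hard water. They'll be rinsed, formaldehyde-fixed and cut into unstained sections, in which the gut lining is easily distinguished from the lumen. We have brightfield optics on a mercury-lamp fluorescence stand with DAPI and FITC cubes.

Best answer: Swallowed silver is the usual worry, but your sections let you exclude the lumen.

The less obvious issue is that you are relying on the native colour of a potentially light-sensitive material. Such material can be plentiful yet faint, depending on what illumination it has received. Your more heavily loaded group could look nearly clear, suggesting wrongly that water hardness makes no difference.

Fixed Drosophila nephrocytes have this problem. Their silver inclusions may be only yellow, but a DAPI-filtered mercury beam browns them for good in around 10 seconds, probably by producing metallic silver. Daphnia deposits may differ chemically, so test them.

Image a spare section before exposure and at accumulated times of 5, 10, 20 and 40 seconds. Treat a section from an animal kept without silver likewise, where no brown granules should appear. If your deposits darken, use the shortest time giving the full change on every field from both waters, keeping objective and lamp settings constant, and then photograph in brightfield.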